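A tetracycline-controlled switch is meant to keep a gene silent until inducer arrives. Yet one that behaves well in E. coli can run almost fully on in Pseudomonas putida, possibly for lack of repressor. The uninduced culture is then useless as a negative control. Being off in one setting does not guarantee being off in another.

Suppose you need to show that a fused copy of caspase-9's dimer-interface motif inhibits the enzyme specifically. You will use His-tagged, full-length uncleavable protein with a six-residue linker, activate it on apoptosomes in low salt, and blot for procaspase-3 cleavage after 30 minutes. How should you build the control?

This job also needs an off state, and borrowing one from another context risks leaving activity behind. Here the borrowed switch would be a substitution that abolishes native dimerization, and its new host would be the tail. The mechanisms differ, but this tail too can be fully on, inhibiting completely and making a specific block look like a fusion artifact. Weak binding to an intact site is probably magnified by tethering. A more strongly dimerizing enzyme may even tighten that binding. With no regulator to retune, remove the motif's binding pattern instead.

1. Scramble the motif, preserving its composition and linker while shifting the key contacts out of register.
2. Treat any point-mutant tail as a weakened competitor.
3. Assay unfused, native-tail and scrambled proteins at equal concentrations, using the intended enzyme form, activator and buffer.
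4. If the scramble inhibits, test another scramble and the linker alone.
5. Accept specificity when the native tail inhibits and the scramble matches unfused protein.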